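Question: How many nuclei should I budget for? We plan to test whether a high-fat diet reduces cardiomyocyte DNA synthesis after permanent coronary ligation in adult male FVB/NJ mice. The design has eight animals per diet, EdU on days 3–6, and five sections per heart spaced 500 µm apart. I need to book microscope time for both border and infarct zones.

Best answer: The count depends on how common positives are, and you're sampling them only at the start of recovery. Before a delayed response gets under way, normal and impaired groups both sit near zero. Mutant enzymes that burst bacteria after a long lag are similarly indistinguishable from dead ones in a short assay.

Here even your control cardiomyocytes will still be in their lag. You'd spend your booking comparing two near-blanks, and could wrongly decide that diet doesn't matter.

In untreated mice of this kind, labeling peaks around days 12–15, at about 0.5% of border and 2% of infarct cardiomyocyte nuclei. Your window gives a tenth of that or less. Relative counting error is about 1/√k for k positives, so 20% error takes roughly 5,500 border or 1,300 infarct nuclei per heart at the peak. Diet might shift that peak, so first pilot staggered four-day windows across three weeks on both diets, including days 12–15. Keep to 200 µg daily with harvest two days after the last dose, and book from the peak rates you find.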